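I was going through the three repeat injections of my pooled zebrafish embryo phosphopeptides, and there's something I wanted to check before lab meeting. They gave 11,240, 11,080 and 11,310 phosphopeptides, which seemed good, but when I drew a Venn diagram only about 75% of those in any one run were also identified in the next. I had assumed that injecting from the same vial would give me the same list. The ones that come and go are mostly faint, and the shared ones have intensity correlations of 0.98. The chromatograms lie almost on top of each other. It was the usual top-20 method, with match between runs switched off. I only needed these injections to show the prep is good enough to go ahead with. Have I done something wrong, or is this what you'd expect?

This is what you'd expect, and you've done nothing wrong. About 75% overlap between repeat injections is normal for a top-20 method on a complex phosphopeptide sample, so go ahead.

The instrument picks the 20 most intense eligible precursors in each cycle, and far more peptides elute than it has time to fragment. Strong ones are picked nearly every time, while tiny differences in timing and signal decide which faint ones are picked and give a good enough spectrum. Most of the missing peptides were still there in the MS1 scans. Phosphopeptides add a little extra variation because the same peptide can be assigned different sites in different runs.

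For lab meeting, show the counts, which vary by only about 1%, with the overlaid chromatograms and the 0.98 correlation. Add the percentage of identified peptides that are phosphorylated if you have it, since that shows how selective the enrichment was. Describe these as injection replicates, as they show that this prep gives good depth and measures consistently, while variation between preps will show up in your real replicates.

For the main experiment, switch on match between runs to fill many of the gaps, or consider DIA if you need very complete data across many samples. Keep the leftover pool in frozen aliquots, as it will make an excellent quality control sample.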